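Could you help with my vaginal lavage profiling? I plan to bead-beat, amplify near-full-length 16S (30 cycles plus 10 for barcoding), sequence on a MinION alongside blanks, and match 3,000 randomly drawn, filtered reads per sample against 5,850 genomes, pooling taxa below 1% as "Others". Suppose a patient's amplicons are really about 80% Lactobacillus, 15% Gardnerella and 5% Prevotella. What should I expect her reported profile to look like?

The stated proportions describe the amplicons, so any bias from lysis or PCR has already acted. Some common 16S forward primers under-amplify Gardnerella, which matters when relating the profile to the original lavage, but it cannot remove the 15% already in this library. Only sequencing, sampling and classification remain.

A draw of 3,000 reads should contain about 2,400 Lactobacillus, 450 Gardnerella and 150 Prevotella reads. The corresponding 95% sampling margins are roughly 1.4, 1.3 and 0.8 percentage points. Prevotella would have to fall below 30 reads to be pooled, which is far beyond chance variation.

Misclassification is the other concern. Nanopore errors and a limited reference set can blur closely related species, but these three genera are far more different across roughly 1,500 bases than the error in filtered reads. All are well-sequenced genera that a broad collection of this size should include. At species level, Prevotella could split among several names, with some falling below 1%, so reads should be summed by genus before pooling.

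The reported profile should therefore be Lactobacillus-dominated and close to the amplicon composition, at about 79–81% Lactobacillus, 14–16% Gardnerella and 4–6% Prevotella. A small "Others" fraction from stray assignments may lower these figures slightly.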